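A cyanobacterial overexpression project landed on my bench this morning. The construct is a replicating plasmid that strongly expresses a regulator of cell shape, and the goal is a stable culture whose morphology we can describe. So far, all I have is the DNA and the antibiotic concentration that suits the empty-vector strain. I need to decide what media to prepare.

This strain may endure only about a tenth of the control's antibiotic, probably because stronger selection drives up plasmid copies and protein levels. I will start at a fifteenth and test successive halvings from the full dose to a thirty-second, reaching low single digits in µg/ml for kanamycin. Early growth can overstate tolerance roughly fourfold, so every culture gets several transfers, each with a spin to check for the blue or pink supernatant of lysis. Thresholds vary, and I will keep a dose that repeatedly yields intact, plasmid-bearing, overexpressing cells.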